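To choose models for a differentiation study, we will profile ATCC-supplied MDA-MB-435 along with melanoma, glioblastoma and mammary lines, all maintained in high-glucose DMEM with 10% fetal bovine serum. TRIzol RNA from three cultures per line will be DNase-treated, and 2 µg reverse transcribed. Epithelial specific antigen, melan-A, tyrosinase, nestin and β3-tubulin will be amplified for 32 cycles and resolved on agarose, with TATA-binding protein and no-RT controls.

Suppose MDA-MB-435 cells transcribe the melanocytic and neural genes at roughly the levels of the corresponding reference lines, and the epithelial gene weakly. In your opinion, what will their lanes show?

My first thought is whether melanocytic and neural transcripts make sense together in this line. MDA-MB-435 was long treated as a breast carcinoma, but it derives from the M14 melanoma. Melanocytes come from the neural crest, and melanomas commonly express nestin and β3-tubulin, so the combination is unsurprising.

Could stray melanoma or glioblastoma cells be supplying those transcripts? Bulk RNA cannot show which cells made them, and 32 cycles can detect a minor contaminant. But to reach roughly reference-line levels, the contaminant would have to make up much of the culture. That is unlikely in authenticated ATCC stock, and the line's own origin already explains the pattern, so I set that aside.

I also wonder about the PCR plateau. Abundant targets may level off by 32 cycles while a scarce one keeps accumulating, narrowing the apparent difference. That makes brightness only a rough guide, but the epithelial transcript would need to be fairly abundant itself to catch up completely.

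So I expect clear bands for melan-A and tyrosinase, similar to those of the melanoma line, and clear bands for nestin and β3-tubulin, similar to those of the glioblastoma line. Epithelial specific antigen should give a faint band, weaker than in the epithelial mammary lines. TATA-binding protein should be about even across samples, and the no-RT lanes should be empty. For choosing models, I would read that as a melanoma-like profile with neural markers.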